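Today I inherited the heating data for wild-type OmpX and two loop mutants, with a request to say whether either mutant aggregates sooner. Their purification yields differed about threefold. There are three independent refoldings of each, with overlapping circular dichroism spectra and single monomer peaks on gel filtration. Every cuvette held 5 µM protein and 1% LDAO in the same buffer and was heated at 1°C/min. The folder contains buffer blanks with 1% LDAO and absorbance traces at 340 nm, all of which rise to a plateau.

My first thought is whether the uneven yields carried through to the measurement. That would matter if someone had run the plentiful proteins at higher concentration and scaled up the detergent to match. Raising both can lift the midpoint despite an unchanged ratio, and I would need a fixed-detergent series and a fixed-ratio series to understand the shift.

But every cuvette had 5 µM protein and 1% LDAO. The absolute concentrations were identical, as was the heating rate, so there is no such difference to untangle. Folding and oligomer checks are already in hand. I can do the ordinary analysis.

1. I'll subtract the detergent blank from each trace.
2. I'll fit each corrected curve to A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)]. Here A0 is the starting absorbance, ΔA is the total rise, Tm is the apparent midpoint and w sets the width.
3. I'll inspect the residuals to make sure each fit follows the baseline, the rise and the plateau.
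4. I'll calculate a mean and standard deviation for each protein, treating each independent refolding as one replicate.
5. I'll subtract the wild-type mean from each mutant mean and put a confidence interval on the difference. A clearly negative difference means that mutant aggregates sooner. If the interval spans zero, I'll say that these data don't resolve a difference.
6. I'll list the protein concentration, detergent concentration, buffer and heating rate beside the results, since the values belong to those conditions.

I'll label the column "apparent aggregation midpoint". Irreversible aggregation doesn't give equilibrium stability, and a circular dichroism melt could give a different temperature. The request was only about which protein aggregates sooner, though, and the existing scans are suitable for that. I'll start fitting this afternoon.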